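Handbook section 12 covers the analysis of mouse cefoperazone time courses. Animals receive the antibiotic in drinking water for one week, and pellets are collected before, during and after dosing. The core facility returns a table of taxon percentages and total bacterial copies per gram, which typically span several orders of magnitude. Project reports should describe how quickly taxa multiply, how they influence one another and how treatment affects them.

Totals spanning orders of magnitude matter, because log-ratio Lotka-Volterra fits assume constant load.

1. Divide totals by their grand mean and take the variance, since values approaching or exceeding 1 signal trouble.
2. At that level, withhold relative growth rates. They can disagree completely with absolute estimates, even though load multiplies only interactions.
3. Favour treatment effects, which hold up best, followed by interactions, which hold up moderately well.
4. Because supporting evidence is sparse, ridge-fit both relative and absolute data, subtract the reference taxon's absolute coefficients, and correlate each parameter class separately.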